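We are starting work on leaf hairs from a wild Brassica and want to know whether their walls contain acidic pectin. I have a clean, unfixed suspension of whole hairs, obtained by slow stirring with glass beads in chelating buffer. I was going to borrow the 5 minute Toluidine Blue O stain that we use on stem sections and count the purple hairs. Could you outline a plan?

Try an hour, and establish the timing for your species. Gently stirred Arabidopsis trichomes mostly stay pale at 5 minutes but colour within about an hour, probably because intact cells admit dye slowly. Your short stain could likewise miss pectin, though the timing may not transfer to Brassica.

Keep aliquots in 0.01% aqueous dye in closed tubes, in darkness at room temperature. Read them at 5, 30, 60 and 120 minutes, dividing pink-purple hairs by all hairs examined, with vortexed hairs alongside. Use a time when that fraction stops rising, and check persistent paleness with Ruthenium Red.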